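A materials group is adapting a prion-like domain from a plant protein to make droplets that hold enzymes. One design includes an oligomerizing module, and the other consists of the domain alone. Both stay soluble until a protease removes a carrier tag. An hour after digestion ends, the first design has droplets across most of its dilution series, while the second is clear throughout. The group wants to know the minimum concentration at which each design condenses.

Start from what a visible droplet requires. The concentration c must exceed the saturation concentration c_sat, and the observation time t must exceed roughly t_cleavage + t_delay(c). A clear well therefore means either that c is below c_sat or that t is too short.

For weakly interacting domains, the delay can be 10 to 12 hours even when cleavage takes half an hour. Slow nucleation is the likely, though unproven, explanation. At one hour the second possibility remains open, so the clear series places no lower bound on c_sat.

Now define c_app(t) as the lowest concentration showing droplets. As slower wells condense, c_app falls toward c_sat. An early ratio between designs thus mixes differences in speed with differences in solubility.

It follows that the slower design must set the schedule. Seal both series on adding protease to keep c fixed, hold the temperature constant, and compare them after at least 12 hours. Recheck at 24 hours, continuing if c_app is still decreasing. Bracket each apparent threshold between clear wells and those with round droplets, stating the time and conditions.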